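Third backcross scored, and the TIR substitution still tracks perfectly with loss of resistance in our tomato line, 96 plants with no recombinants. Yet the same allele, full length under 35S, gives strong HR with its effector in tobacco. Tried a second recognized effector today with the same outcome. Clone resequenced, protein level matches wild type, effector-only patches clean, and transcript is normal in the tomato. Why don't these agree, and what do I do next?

Most likely the substitution impairs TIR signaling and the full-length tobacco assay hides it, perhaps because 35S supplies enough receptor to compensate. Both effectors share that limitation, so a third will not help, but testing the TIR domain alone may. The serious alternative is a linked causal mutation, since no recombinants in 96 informative meioses only places the cause within about 3 cM, which can span many megabases in tomato. Less likely, the defect depends on a tomato partner or on protein stability there, which a normal transcript does not exclude.

I would proceed in this order:

1. Find a wild-type TIR fragment that reliably kills tobacco without effector or partner, as not all do. Compare it on the same leaves with the mutant fragment, GFP alone and ideally a neutral variant. Blot before collapse and score at about three days. Reproducibly reduced death with normal accumulation indicates a signaling defect despite the full-length HR, though tomato might tolerate it, so you still need step 3.

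Alongside this, or instead if no fragment works, titrate full-length mutant and wild type side by side in tobacco, at OD600 0.3, 0.1, 0.03 and 0.01. Hold the effector constant, balance with an empty-vector strain, and include receptor-only patches to exclude autoactivity. Score timing or ion leakage on about eight leaves, and blot at a low dose. If the mutant fails first at comparable protein levels, you have evidence for a weak allele within a week. Repeat with native-promoter genomic clones.

2. If neither test separates mutant from wild type, sequence the line and its resistant parent, and inspect the linked interval, particularly neighboring NLRs that could be partners. Genotyping several hundred seedlings with flanking markers and phenotyping only recombinants will narrow it faster than further backcrossing.

3. Meanwhile, start tomato complementation now, because it takes months and is needed either way. Transform the susceptible line with wild-type and mutant genomic copies under the native promoter, then challenge five to ten independent expressing lines of each. Rescue by wild type alone establishes the substitution. Rescue by neither points to another gene, or a dominant negative effect if heterozygotes are susceptible. Rescue by both suggests either excess transgene dosage or another lesion in the native copy, so favor single-copy lines.

If complementation is ambiguous, cross to a CRISPR knockout for an allelism test, or recreate the substitution in the resistant parent. Until then, describe the allele as cosegregating with susceptibility and retaining HR activity when overexpressed at full length.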